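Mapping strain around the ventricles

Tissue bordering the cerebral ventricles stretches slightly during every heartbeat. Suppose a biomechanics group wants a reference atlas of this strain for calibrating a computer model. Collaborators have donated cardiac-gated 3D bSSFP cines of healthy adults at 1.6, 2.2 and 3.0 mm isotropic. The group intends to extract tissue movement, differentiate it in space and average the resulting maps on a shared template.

Build the atlas from the 1.6 mm scans alone. Strain inherits errors in displacement, and displacement from phase-based optical flow can be inflated when acquired voxels are wider than approximately 1.8 mm. A shared matrix and the same physical smoothing do not guarantee agreement.

Coarse scans might seem to offer merely a softened version of the true field. But the algorithm sees only changing intensities. At the ventricular wall, fluctuations in voxels shared by tissue and fluid may pass for motion, and differentiating a localized error creates false strain.

Pad the retained images to one matrix and estimate displacement u with fixed settings, starting from a Gaussian window of σ = 6 mm. Exclude motion beyond 1.5 voxels, express both u and position in millimetres, and calculate ε = (∇u + ∇uᵀ)/2. Check amplitudes against DENSE before calibrating the model.

Support for the resolution effect is qualitative and its mechanism is unproven, so rescaling is unjustified. Admit a coarser protocol only if volunteers imaged both ways give displacement and strain agreeing within scan-rescan variability.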